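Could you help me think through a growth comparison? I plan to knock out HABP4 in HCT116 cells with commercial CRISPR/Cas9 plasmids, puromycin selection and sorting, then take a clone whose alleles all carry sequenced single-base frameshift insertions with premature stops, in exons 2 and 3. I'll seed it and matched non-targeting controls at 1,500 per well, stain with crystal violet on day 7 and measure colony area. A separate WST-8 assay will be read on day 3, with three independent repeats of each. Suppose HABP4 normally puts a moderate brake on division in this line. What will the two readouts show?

I first wonder whether these frameshifts really remove the protein. Exon skipping or a downstream start can sometimes preserve function, but every allele has an early premature stop, which should trigger transcript decay or leave a short fragment. A rescue product would have to restore much of the normal activity to hide the phenotype. That seems unlikely, and a blot with a C-terminal antibody would check it.

Frameshift knockouts also assume that the edit stays put, and HCT116 lacks mismatch repair, so single-base insertions can revert, especially within mononucleotide runs. Yet revertants would have to become a substantial fraction of the culture. They should arise rarely and, having regained the brake, grow more slowly, so I can dismiss that.

Then I consider the readouts, which assume that area and dye reduction track cell number. HCT116 is adherent, forms compact colonies and reduces WST-8 well. At 1,500 cells, a 96-well assay should still be in range on day 3, and colonies in a six-well plate should be mostly separate on day 7. Taking a rough 20-hour doubling time, a 10% faster division rate gives about 1.3 times as many cells by day 3 and 1.8 times by day 7.

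So I expect the knockout to show larger colonies with greater total stained area, and a higher WST-8 signal, with the clearer difference probably in the colony assay. Colony number need not change much. A second clone or re-expression would tie the difference firmly to HABP4.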